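A fruit fly sleeps more when certain "brain" neurons are switched on, and less afterwards. The decline looks like compensation for extra sleep, but it can depend on different cells, probably nerve cord neurons reached by the same genetic tool.

In mice, OX40-Cre is meant to delete genes in activated and regulatory T cells, yet it also acts in the epidermis. Skin disease can thus be attributed to the wrong cells. Both tools select more than their descriptions promise.

**Worked case**

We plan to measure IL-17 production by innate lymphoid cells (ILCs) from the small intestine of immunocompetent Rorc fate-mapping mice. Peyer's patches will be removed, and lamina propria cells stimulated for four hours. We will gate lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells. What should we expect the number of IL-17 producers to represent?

An activity is again being assigned through a label, which pools the behaviour of everything labelled. Receptor-dim T cells are the counterpart of the cord neurons and epidermis. Some T cells make IL-17, so the number may overstate ILC producers.

In colon, lung and spleen, T cells can constitute roughly 40–80% of this gate, and CD5-positive cells should be excluded before it is called ILCs. The small intestinal fraction is not established, so measure it. Give CD5 a separate channel, set its threshold with a fluorescence-minus-one control and the sample's T cells, and score IL-17 on each side. Sort both fractions from unfixed cells and test for the T cell receptor transcripts Trac and Trdc. Attribute the CD5-negative response to ILCs if that fraction resembles ILCs from RAG-deficient reporter mice.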